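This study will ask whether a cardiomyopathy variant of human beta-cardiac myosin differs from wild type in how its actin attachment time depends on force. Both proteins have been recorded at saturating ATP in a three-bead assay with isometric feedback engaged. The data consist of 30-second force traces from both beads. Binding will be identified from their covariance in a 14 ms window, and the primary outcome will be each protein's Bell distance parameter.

Candidates will be full excursions between the two Gaussian means of each trace's covariance, timed at the threshold that best separates the distributions.

Before any exclusion or measurement, we will treat adjacent candidates as one attachment when two criteria both hold: the interval is under 28 ms (double the window), and motor-bead force never re-enters the noise band of nearby long unbound periods. The second criterion protects true rapid rebindings.

This step is needed because feedback recordings can contain momentary covariance increases that mimic complete detachment. Left in, they raise rates, pull fragment forces toward zero and flatten the force dependence, even after short events are excluded. Unequal splitting could thus masquerade as an effect of the variant.

We will then exclude attachments below 28 ms and fit with that truncation. Force will be the event mean, omitting the first and last 2 ms, minus a baseline starting 4 ms after final detachment, once relaxation by then is verified.

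Because the interval limit has not been optimized, we will repeat the fits at 14 and 42 ms and with no joining. We will report the proportion joined per protein and review low-force events visually.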